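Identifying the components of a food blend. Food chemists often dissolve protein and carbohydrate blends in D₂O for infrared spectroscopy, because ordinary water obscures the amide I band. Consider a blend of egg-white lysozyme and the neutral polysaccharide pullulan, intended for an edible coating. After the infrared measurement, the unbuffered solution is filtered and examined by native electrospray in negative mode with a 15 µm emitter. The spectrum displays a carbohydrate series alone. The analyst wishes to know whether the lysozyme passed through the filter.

The spectrum cannot settle the question, because heavy water itself can extinguish protein signals in this polarity. The likely reason is that sodium adducts divide the intensity among many weak peaks. Neutral polysaccharides, like RNA and exceptionally acidic proteins, are little affected, so a healthy carbohydrate signal offers false reassurance. Nor is lysozyme's positive charge a sufficient explanation, since basic proteins can form abundant anions from H₂O.

The essential control is therefore a matched sample in ordinary water. Prepare the blend in H₂O and in approximately 10, 25, 50 and 90% D₂O, with identical concentrations and emitter openings. Collect positive and negative spectra from the same emitter without retuning, and replicate each solution. Using the strongest peak of each component in each polarity, calculate

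loss factor = (signal-to-noise in H₂O) / (signal-to-noise in D₂O).

Next, count the sodium satellites. For charge z, they lie about 22/z apart, or 21/z when sodium takes the place of deuterium. Isotope broadening alone may roughly halve signal-to-noise. Suppression is indicated when the negative-mode factor greatly exceeds the positive-mode one and the satellites grow with D₂O content.

To recover signal from the filtrate, change to an emitter of about 1 µm. Ammonium acetate also helps, as does in-source activation near 100 V, although the setting varies between instruments and may dissociate complexes. These measures restore only part of the signal, and desalting does not prevent the loss.

Finally, judge the filtrate's contents from both solvents and polarities, and measure amounts by an independent assay. Knowledge of this effect rests on a handful of analytes, mostly unbuffered. Each new material needs its own comparison, and loss factors must never be used to correct intensities.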